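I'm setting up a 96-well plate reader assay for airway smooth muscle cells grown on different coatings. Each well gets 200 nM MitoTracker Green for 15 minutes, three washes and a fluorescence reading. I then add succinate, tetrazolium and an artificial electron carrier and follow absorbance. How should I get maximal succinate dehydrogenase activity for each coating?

Split each coating into dye wells for fluorescence and unstained wells for activity. MitoTracker Green can depress this enzyme's rate despite washes and the carrier, whichever instrument reads the colour. Fit the linear absorbance rise in unstained wells and subtract the succinate-free slope. This gives population averages. If both readings must come from one well, use matrix-targeted GFP and confirm that its rates match unlabelled wells. Evidence on the inhibition is narrow and offers no general correction, so assay a few stained wells alongside to see your own loss.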